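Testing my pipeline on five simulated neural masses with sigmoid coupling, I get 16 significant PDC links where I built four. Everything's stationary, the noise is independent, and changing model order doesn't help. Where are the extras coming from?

Most likely they come from fitting a linear model to sigmoid coupling. PDC relies on a linear autoregression, and when that misses part of a true driver's effect, other channels carrying related information can get credited with it, even far from the nonlinear links. Phase-shuffled surrogates destroy these proxy relationships too, so the extras can still test as significant. Extra lags cannot supply the missing nonlinearity.

This doesn't happen in every nonlinear system, so I'd check in this order:

1. Set all coupling to zero. With 20 possible links at p < 0.05, you should average one false positive. Many more means your significance test needs fixing, often because any significant frequency counts as a link. Use a maximum statistic across frequencies and correct across pairs.
2. Replace the sigmoids with their tangents at the operating point, checking that the system stays stable. If the extras vanish, nonlinearity is responsible. Use conditional transfer entropy, its relative PMIME (partial mutual information on mixed embedding), or Granger regression with sigmoid or spline terms. Check that your choice recovers your four links, since PMIME can itself fail when coupling is confined to a frequency band.
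3. If the extras survive linearisation, suspect hidden states or coarse sampling, since each mass has several state variables and you probably record one. Sample faster and try state-space Granger causality, or fit all the simulated states as a check.

Run each over about 50 seeds. Also plot each sigmoid's input distribution over its curve to see how often it saturates. If you only want to validate the PDC code, use a linear autoregressive simulation with the same four links.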